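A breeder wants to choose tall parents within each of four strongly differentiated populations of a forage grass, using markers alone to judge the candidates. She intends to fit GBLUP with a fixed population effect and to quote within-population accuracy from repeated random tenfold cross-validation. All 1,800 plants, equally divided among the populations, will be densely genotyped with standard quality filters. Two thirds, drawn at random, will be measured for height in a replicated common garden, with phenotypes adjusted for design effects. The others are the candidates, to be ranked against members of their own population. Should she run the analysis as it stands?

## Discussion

With strongly differentiated populations, I first wonder whether a high accuracy could simply reflect markers recognizing which population is tall. That would happen if predictions and phenotypes were correlated across all four together. But she is fitting population as a fixed effect and quoting accuracy within populations, which I take to mean correlations calculated among members of each one. Differences in population means cannot inflate those.

Close relatives on both sides of a fold could also raise the figure. That would mislead her if she wanted to predict unrelated material or later generations. Here, though, the candidates are a random third of the same plants, so they should have the same kinds of relatives in training as the held-out plants do. Whatever help family resemblance gives in validation, it should also give in selection. Shared growing conditions are an unlikely source of false accuracy, given the replicated common garden and adjustment for design.

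Might real genetic differences go undetected instead? Marker effects can differ among populations, and a pooled model may blur them. Still, she has about 300 measured plants per population, dense markers and a trait that is usually fairly heritable. Any loss from pooling would already be reflected in the validation results. Each fold trains on 1,080 plants rather than the final 1,200, which makes the estimate slightly conservative, as does judging predictions against phenotypes that contain some error.

I am confident that this validation matches the selection she intends to make. Yes, she should run the analysis as it stands and rank the roughly 150 candidates in each population on their predicted breeding values.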